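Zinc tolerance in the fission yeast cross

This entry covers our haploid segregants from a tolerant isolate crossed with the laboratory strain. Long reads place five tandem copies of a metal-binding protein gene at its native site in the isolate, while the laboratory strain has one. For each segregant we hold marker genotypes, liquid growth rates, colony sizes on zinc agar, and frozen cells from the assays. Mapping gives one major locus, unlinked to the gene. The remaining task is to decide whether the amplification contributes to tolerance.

1. Count copies in every phenotyped segregant. This step matters most, because an array can change size within one cross while nearby markers still report its ancestry correctly. Use the frozen assay cells, and either run quantitative PCR or sequence them and divide mean deduplicated repeat depth by single-copy flank depth.

2. Plot counts by flanking haplotype to see what the scan could detect. Calculate f, the difference between the class means divided by the parental difference of four. With a linear effect, the sample needed grows roughly as 1/f², so retaining half the contrast requires about four times as many segregants. If all counts match the corresponding parent, the scan adequately tests the average effect.

3. Examine subclones and parental reads spanning the array, since a culture's average can conceal mixed lengths. Evidence on how often arrays change, and when, is thin.

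4. Tabulate counts against the major-locus allele, and phenotype every available combination. Sparse combinations support only weak conclusions.

5. Fit tolerance = a + b × copies + c × genotype + d × copies × genotype, coding the major allele as 0 or 1. Report both slopes, b and b + d, with confidence intervals, because dosage may matter in only one background. Analyze liquid and agar separately, as that background may differ between them. Refit with counts as categories to reveal any plateau.

6. Repeat the fit among segregants with the isolate's flanks. They share linked variants, so a remaining slope points to dosage.

7. Confirm with otherwise identical clones in the responsive background, recounting during the assay. Include a single-copy clone, because higher counts may all lie on a plateau.

8. Record that dosage has little effect only if these tests exclude a meaningful one. Without counts, record only that no haplotype effect was detected.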